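A tone that plunges from a high pitch in a third of a second is often labelled "rising". Listeners judge partly by how high it sounds overall, so a test of hearing direction also records something that nobody asked about.

Counting cells that cross a porous filter has a comparable weakness. On a crowded filter, good movers can score badly, probably because they cling together, leaving less adhesive cells looking faster. The mechanisms differ, but in each test a side characteristic helps to decide who scores highly.

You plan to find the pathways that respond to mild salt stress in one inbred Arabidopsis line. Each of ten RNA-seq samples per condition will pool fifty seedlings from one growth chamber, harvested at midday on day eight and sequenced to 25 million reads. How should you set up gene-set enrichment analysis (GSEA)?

You will be comparing items on one scale although they differ enormously in size, and if size feeds that scale, the large ones gain unearned prominence. Read count can influence a gene's signal-to-noise score as pitch height and adhesion influence those tests. It does so when replicates have low dispersion, meaning little variation beyond counting noise. Abundant, changed genes then reach scores that shuffled samples cannot match, and their pathways look enriched without any excess of responding genes.

Pooling inbred seedlings makes this plausible, though it needs confirming in your material. Check before choosing the permutation type, and prefer preranked GSEA if scores grow with count.

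1. Obtain dispersions from raw counts in edgeR.
2. Order genes by mean normalized count, and draw a boxplot of scores for each 1,000.
3. If the boxes widen steadily, prerank all expressed genes by signed score, and use the classic unweighted statistic with gene-set permutation. Verify key sets with camera, which accounts for correlated genes.
4. If they are level above a few tens of reads and dispersions mostly exceed 0.1, use phenotype permutation.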